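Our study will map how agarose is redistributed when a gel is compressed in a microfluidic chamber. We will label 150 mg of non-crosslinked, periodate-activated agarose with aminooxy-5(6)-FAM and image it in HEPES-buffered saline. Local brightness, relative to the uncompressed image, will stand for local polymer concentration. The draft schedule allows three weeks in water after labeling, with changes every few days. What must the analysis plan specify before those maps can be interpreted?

Fluorescence images count bound and unbound dye alike, and covalently labeled agarose can still contain unbound FAM after weeks in occasionally changed water. The mobile share can be around a fifth at three weeks, although support for that estimate is limited and the reason for the slow removal is unknown. Such dye need not follow the polymer during compression. Neither soaking time nor a clear wash will therefore qualify a batch.

Qualification will rest on fluorescence recovery after photobleaching. We will recast the material at 1.5%, overlay it with our saline, and bleach three 10 µm spots about 100 µm from the glass. Each will be monitored for 500 seconds, and one for up to two hours. A gel containing added free FAM must recover with the same settings. A batch passes if its spots bleach well and show no recovery. We will describe its dye as immobile, since the test does not prove covalent attachment.

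If the water-washed material passes, we will retain that wash. Otherwise, we will allow about three days and more than 550 mL acetone for purification. The 150 mg will be rinsed in about 100 mL water, 150 mL acetone and 5 mL DMSO, dissolved for 90 minutes in 20 mL DMSO, and precipitated by adding acetone. The precipitate will receive a rinse of about 100 mL acetone, an overnight soak in 200 mL acetone, and final rinses of 50 mL water and 100 mL acetone. It will then air-dry in the dark for two days.

This treatment yields agarose that still gels and contains no detectable mobile FAM. We will perform it in full because the contribution of each step is unsettled. The product will undergo the same bleaching test, and any remaining recovery will prompt another cycle as our first response.

We will calculate background-subtracted brightness ratios and interpret them as polymer concentration only for batches that pass.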